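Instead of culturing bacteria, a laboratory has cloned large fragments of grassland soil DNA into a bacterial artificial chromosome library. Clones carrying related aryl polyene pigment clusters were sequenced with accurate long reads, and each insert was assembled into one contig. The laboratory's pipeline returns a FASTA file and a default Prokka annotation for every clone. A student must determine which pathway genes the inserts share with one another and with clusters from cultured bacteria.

**1. The key step is to give antiSMASH each insert's plain FASTA. How is this done, and why?**

Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir cloneA cloneA.fasta` for each clone. Cloned DNA is subject to the same annotation rules as a whole genome. Prokka marks RNAs first and normally refuses any coding sequence overlapping them, even when the RNA is an improbable tRNA facing the other way. Accurate reads offer no protection against this. antiSMASH would carry the omission forward, because its gene finder runs only when a record has no annotated genes. With FASTA input, the genes are called afresh without that filter.

**2. How should the student assemble the comparison and test its gaps?**

She should identify characterised relatives with KnownClusterBlast and reprocess their DNA identically where it is available, because their annotations could also be incomplete. Their curated names and functions remain useful. She then groups genes by protein resemblance and order, links the Prokka tags through coordinates and strand, and highlights calls unique to either method. Each gap needs a tblastn search and a look between the adjacent genes. If an interval long enough for an enzyme holds nothing but a tRNA, she should check the Prokka log for an exclusion or repeat the annotation with `--cdsrnaolap`.

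**3. Suppose one insert has a reading frame overlapping a tRNA, while another ends before that position. What can she conclude?**

The first is "present with an annotation conflict" if the frame is complete and close homologues occupy the same place. An antisense tRNA within it is doubtful if its stems are mismatched, although an insert alone cannot reveal whether the source genome has better copies elsewhere. The second is "unresolved". Other genes are scored as present, disrupted or absent. None of these labels establishes enzyme activity, and too little is known to predict how many conflicts she will meet.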